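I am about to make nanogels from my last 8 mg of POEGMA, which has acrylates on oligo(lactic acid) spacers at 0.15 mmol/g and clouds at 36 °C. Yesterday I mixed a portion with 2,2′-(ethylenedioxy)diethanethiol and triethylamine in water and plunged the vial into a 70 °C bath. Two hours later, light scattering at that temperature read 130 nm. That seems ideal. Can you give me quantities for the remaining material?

Before repeating that preparation, measure yesterday's sample at 15 °C. Your polymer can form particles that small simply by being hot. If the count rate sinks to near background, they were never effectively crosslinked, most likely because the reagents stayed in the water as the chains collapsed.

For the rest, I would deliver polymer, dithiol and amine from one tetrahydrofuran (THF) solution, so that the particles can capture the reagents as they form. Take up your 8 mg in 16 mL of THF. It contains 1.2 µmol of acrylate and needs 0.6 µmol of dithiol, which is about 110 µL of a 1 mg/mL THF stock. Add catalytic triethylamine and start dripping straight away into 48 mL of briskly stirred deionized water at 70 °C. Give it two hours at that temperature, unsealed in a fume hood.

Look for particles that enlarge when chilled and shrink when rewarmed. This recipe has narrow support, so if yours vanish, verify the acrylate content and vary both reagent loadings until they survive.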